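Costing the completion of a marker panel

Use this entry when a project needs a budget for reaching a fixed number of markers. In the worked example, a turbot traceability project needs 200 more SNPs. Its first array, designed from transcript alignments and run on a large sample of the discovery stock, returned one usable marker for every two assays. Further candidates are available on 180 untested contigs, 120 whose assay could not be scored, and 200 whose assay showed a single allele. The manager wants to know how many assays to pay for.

Candidate lists like this arise when software flags disagreements among aligned transcript reads. The same faulty reads or rare haplotype can produce several flags on one contig, so one monomorphic result weakens the remaining predictions. An unscorable assay more likely reflects a local obstacle, such as an intron under an oligo. The budget must therefore price these histories separately.

1. Label tested contigs as failed, monomorphic, polymorphic or probably paralogous. Set aside those with observed heterozygosity above about 0.9, because they may combine different gene copies.
2. Calculate baseline yield as assay success multiplied by the polymorphic fraction of working assays, since both kinds of loss cost money. Here it is one-half.
3. Assign the baseline to untested and failed contigs, and two-thirds of it to monomorphic contigs. This is the adjustment that matters most, and a high design score does not remove it, because the score cannot show that a variant exists.
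4. Allocate untested and failed contigs first, since their markers are cheapest. Avoid the oligo sites that failed. In the example, these 300 assays should supply about 150 markers.
5. Divide the shortfall by the lower yield. The remaining 50 markers need about 150 assays on monomorphic contigs, making 450 in total. A flat rate of one-half would suggest 400 and leave the project roughly 17 markers short.
6. Favour sites with more than two minor-allele reads, ideally from separate fish, even in hand-picked genes. This should reduce false predictions, but it favours common alleles and its benefit is unproven, so do not budget for a saving.
7. Add a contingency and run a pilot if possible, because the two-thirds factor rests on little evidence. Estimate both rates per category with binomial confidence intervals, then revise the quote. Short exons or very dense polymorphism may make repeat failures more common.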